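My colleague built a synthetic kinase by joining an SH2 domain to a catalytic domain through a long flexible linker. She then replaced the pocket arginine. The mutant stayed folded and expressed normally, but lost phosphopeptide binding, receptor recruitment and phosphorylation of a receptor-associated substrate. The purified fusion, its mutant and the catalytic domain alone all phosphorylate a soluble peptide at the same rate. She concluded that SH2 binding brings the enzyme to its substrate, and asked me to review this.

Her conclusion is sound. An arginine mutant needs extra scrutiny when the SH2 domain also stimulates catalysis by pressing on the kinase domain, as in Fes or Abl. There the substitution might disturb the activating surface while sparing the fold. One would then compare ¹H-¹⁵N HSQC spectra of the unliganded wild-type and mutant domains and look for changes at the interface before crediting anything to binding.

In her construct, however, the catalytic domain works equally well alone, attached to the normal SH2 domain or attached to the mutant one. The SH2 domain supplies no activating contact for the mutation to spoil, as one would expect of independent modules on a flexible tether. Isotope labelling and NMR would not change the interpretation.

The ordinary controls are therefore sufficient. The protein is present, folded and catalytically competent, and it has lost both binding and recruitment. I recommended that she report that phosphorylation of the receptor-associated substrate depends on SH2-mediated recruitment, show the soluble-peptide rates alongside, and carry on using the mutant as her nonbinding control.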